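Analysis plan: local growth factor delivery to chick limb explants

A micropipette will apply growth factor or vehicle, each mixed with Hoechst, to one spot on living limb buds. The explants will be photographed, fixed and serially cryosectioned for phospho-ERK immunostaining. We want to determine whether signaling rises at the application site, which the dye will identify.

Image every section dry first, and locate the application site from that image alone. Hoechst that stayed local through fixation and cutting can label all nuclei after wetting, so a single scan after immunostaining could enlarge or erase the site, even with no counterstain.

Slides will be warmed in an airtight box containing desiccant and air-dried under light protection. We will record dye and whole-section contours without liquid or coverslip, confirming that the spot agrees with the explant photograph before staining begins. An adjacent dry section will provide the map for any slide wetted too soon.

Stained images will be fitted to dry images by contours and holes, independently of phospho-ERK. At each transferred site, positive area will be divided by tissue area in a window of fixed width and depth, far larger than the fitting error. Vehicle explants will serve as controls, because nearby tissue may also be exposed.

Support for this dye movement is qualitative and comes from tumor tissue. A spare limb section, imaged before and after wetting, will test it here.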